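A plant physiologist would naturally assume that streptomycin, which stops chloroplast protein synthesis, spares enzymes made elsewhere. Yet it slows one such enzyme's removal of the pigment zeaxanthin, possibly in response to blocked photosystem repair, even when leaf fluorescence shows no extra damage. A drug can reach a second process while your usual indicator looks fine.

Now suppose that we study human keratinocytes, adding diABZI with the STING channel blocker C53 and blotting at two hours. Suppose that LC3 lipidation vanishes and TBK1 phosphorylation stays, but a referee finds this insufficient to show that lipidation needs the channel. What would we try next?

We too are trusting one indicator to vouch for everything else. Phosphorylation is our leaf fluorescence, and the unwatched process is transport through the Golgi, which precedes most lipidation. Stop transport, and we would blame the channel regardless.

In some cells, C53 given with agonist strands STING in pre-Golgi puncta that activate TBK1 anyway. Findings vary between labs, so in keratinocytes this is a suspicion to test.

With leaves, you simply measure the pigment too. Here you also change the schedule. Stain STING and GM130 every thirty minutes for two hours, then repeat, adding C53 at the Golgi peak, before LC3 puncta appear. Image both schedules confocally, and credit the channel only if lipidation falls while STING still passes through the Golgi.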